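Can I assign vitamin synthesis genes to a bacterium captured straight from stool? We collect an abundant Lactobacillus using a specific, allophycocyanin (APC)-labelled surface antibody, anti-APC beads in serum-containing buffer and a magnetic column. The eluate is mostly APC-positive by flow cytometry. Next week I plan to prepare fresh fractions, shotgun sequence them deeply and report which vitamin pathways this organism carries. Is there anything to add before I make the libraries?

Captured bacteria can carry other species on their surfaces, regardless of antibody specificity. Those passengers withstand column washes and hide inside APC-positive events. Deep sequencing can detect their genes even at around a percent of the cells, so you could report a pathway your Lactobacillus lacks.

Detach them before the column. Bind antibody and beads first, wash in separation buffer (13,000 × g, 5 minutes), and remove the supernatant completely so that serum cannot inhibit the next step. **Incubate the pellet in about 500 µL of 0.25% trypsin-EDTA at 37 °C for 15 minutes.** The label and magnetic retention can withstand this. Load your conditioned column, keep the flow-through, wash three times and elute off the magnet in 500 µL.

The evidence covers just one strain and antibody, so pilot a split sample with and without enzyme. Check surface staining by microscopy and both fractions by cytometry against pure cultures. Unlabelled eluate events should drop, and if target yield also drops, cut the digestion time. Identify plated colonies and check the taxonomy of your reads before assigning genes.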